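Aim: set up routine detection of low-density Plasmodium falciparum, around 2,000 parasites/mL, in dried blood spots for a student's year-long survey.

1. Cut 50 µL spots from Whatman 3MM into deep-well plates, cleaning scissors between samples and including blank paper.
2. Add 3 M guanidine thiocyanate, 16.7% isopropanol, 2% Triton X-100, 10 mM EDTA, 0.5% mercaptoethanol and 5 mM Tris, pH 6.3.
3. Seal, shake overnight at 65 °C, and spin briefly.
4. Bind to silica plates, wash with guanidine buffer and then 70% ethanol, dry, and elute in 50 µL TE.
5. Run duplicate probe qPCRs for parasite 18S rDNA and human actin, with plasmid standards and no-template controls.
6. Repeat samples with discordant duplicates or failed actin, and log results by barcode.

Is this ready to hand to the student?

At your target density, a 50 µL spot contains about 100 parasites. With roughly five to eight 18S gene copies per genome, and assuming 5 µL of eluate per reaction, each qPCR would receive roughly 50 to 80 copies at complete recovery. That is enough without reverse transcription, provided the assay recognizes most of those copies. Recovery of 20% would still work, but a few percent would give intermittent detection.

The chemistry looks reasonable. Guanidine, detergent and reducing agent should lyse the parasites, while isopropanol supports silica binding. But does a whole night at 65 °C improve recovery of the target you care about? The protocol assumes that longer lysis can only release more DNA, and that parasite and human DNA behave alike. Both assumptions seem safe, since DNA is fairly stable at this pH, EDTA restrains nucleases and short amplicons tolerate fragmentation. A strong actin signal would appear to confirm them.

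Nothing in that reasoning predicts what happens, which has emerged only from limited experiments with this method. At around 2,000 parasites per mL, overnight heating in this buffer can cut recoverable parasite DNA by thirtyfold or more while human DNA recovery improves. The mechanism is unknown, and the evidence comes from cultured parasites rather than field samples. A loss that size would leave at most two or three copies per reaction. Two negative parasite wells with good actin would trigger no repeat, so the student could log infected people as uninfected all year.

I would make two changes before handing it over. Shorten lysis to one hour at 65 °C and purify immediately, leaving spots dry if they cannot be finished that day. Then include a 2,000 parasites/mL control spot on every plate, expecting an 18S Ct of roughly 30, and distrust the plate's negatives if it fails, however good actin looks.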